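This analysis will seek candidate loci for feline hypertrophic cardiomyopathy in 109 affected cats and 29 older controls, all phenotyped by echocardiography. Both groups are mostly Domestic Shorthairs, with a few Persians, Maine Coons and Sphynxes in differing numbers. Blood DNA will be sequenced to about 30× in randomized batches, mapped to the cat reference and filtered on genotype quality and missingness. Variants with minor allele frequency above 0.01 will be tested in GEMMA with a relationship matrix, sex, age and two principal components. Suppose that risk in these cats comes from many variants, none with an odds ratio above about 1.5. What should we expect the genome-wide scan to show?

The available signal can be estimated from the 218 case and 58 control chromosomes. At an allele frequency of 0.3, the standard error of the log odds ratio is roughly 0.32. An odds ratio of 1.5 corresponds to 0.41, giving an expected z score near 1.3. A threshold of 5 × 10⁻⁸ requires about 5.5, so power is of the order of one in 100,000 per variant. Even a thousand such loci would probably yield no discovery.

Breed imbalance could create associations, because breeds differ in allele frequency throughout the genome. To produce broad inflation, however, substantial ancestry differences would have to escape both the relationship matrix and the principal components. Most of these cats are Domestic Shorthairs, and the few pedigree animals form just the kind of related clusters that the matrix captures well. Residual inflation should be small.

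The extreme tail is less well behaved. The frequency filter admits variants with only three copies, and a linear model approximates unbalanced binary data poorly at low counts. Seven carriers who all happen to be controls could give a Wald P value near the genome-wide threshold, although the exact probability is roughly 10⁻⁵. Among millions of variants, a few such artefacts are plausible, but they would not change the overall picture.

The scan should therefore be essentially null, with a genomic inflation factor near one, a QQ plot mostly on the diagonal, and no credible genome-wide significant locus. Roughly ten to a hundred chance signals may pass 10⁻⁵, depending on the number of independent tests, and their effect sizes will be greatly exaggerated. Any that cross the genome-wide line should be checked for carrier count and breed, then retested with a Firth or saddlepoint method. Such a result would be fully compatible with polygenic risk, since detecting even the largest of these effects would take roughly a thousand or more cats in each group.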